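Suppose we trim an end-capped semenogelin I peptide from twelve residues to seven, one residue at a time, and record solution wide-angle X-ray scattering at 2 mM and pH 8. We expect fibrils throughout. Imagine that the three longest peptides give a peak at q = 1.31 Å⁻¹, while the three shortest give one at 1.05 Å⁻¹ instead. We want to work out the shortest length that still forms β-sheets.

The natural first move is to apply d = 2π/q, obtain 4.8 and 6.0 Å, and put the limit at ten residues. That assumes every β-sheet sample gives a visible strand peak.

However, a reflection's intensity is proportional to |F|², where F sums the waves scattered by all atoms in the repeating unit. Those waves can cancel, and a weak peak can sink into background. A missing peak therefore cannot imply missing sheets, and these short fragments are known to retain sheets without it. Assigning 6 Å to sheet stacking would be a further assumption, since another spacing or crystalline form could supply it.

We thus need a signal that does not require a lattice reflection. Coupled backbone carbonyl vibrations in sheets provide a strong, narrow infrared band near 1620 cm⁻¹, or 1630–1635 cm⁻¹ in less extended sheets. Exchange interfering trifluoroacetate for chloride, and split each D₂O preparation for same-day infrared and scattering, with aggregates in the beam.

Take the shortest fibril-forming peptide with that band as the answer, even if it is three residues below the X-ray limit.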